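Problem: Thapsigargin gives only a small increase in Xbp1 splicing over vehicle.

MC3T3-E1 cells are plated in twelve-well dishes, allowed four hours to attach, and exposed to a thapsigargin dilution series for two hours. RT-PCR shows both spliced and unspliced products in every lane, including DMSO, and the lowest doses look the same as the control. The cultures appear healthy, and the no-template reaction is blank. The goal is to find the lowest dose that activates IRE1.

Likely cause: The cells are still responding to being passaged. Freshly plated MC3T3-E1 cells splice Xbp1 without any drug, most strongly at around 6 hours, and are back at baseline by 24 hours. Four hours of attachment plus two of treatment puts the harvest at that maximum, where weak doses can be masked.

Remedy: Repeat the experiment with a full day of recovery.

1. Plate the cells at least 24 hours before adding thapsigargin. This is the change that matters most. Allow for roughly one doubling per day so that the wells are still subconfluent at lysis.
2. Use one type of plate and one interval since plating for all doses, and write both down. Cells that look attached have not necessarily recovered.
3. Lyse drug and DMSO wells together. Include a positive control, such as 2 mM DTT for 6 hours, also started after recovery.
4. Run PCR across the 26-nucleotide intron. Calculate S/(S + U) from the spliced (S) and unspliced (U) band intensities, and report the DMSO fraction beside each fold change.
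5. Compare the DMSO wells with a subconfluent culture untouched for about 48 hours. If their fraction is higher, wait longer next time.

Fixes that fall short: Replacing trypsin with EDTA leaves the splicing about the same, since it is linked to spreading. Plastic without tissue culture treatment reduces spreading but removes only about half of the signal. Subtracting the DMSO value assumes that the two responses add, which may be untrue as splicing nears saturation.

Limits: The decline between 9 and 24 hours is uncharted, and not every line responds. Before shortening the wait or changing the line or surface, sample untreated wells at 3, 6, 9 and 24 hours and at the proposed dosing time, in three independent runs. Dose only after splicing has come back down to the level of the untouched culture.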